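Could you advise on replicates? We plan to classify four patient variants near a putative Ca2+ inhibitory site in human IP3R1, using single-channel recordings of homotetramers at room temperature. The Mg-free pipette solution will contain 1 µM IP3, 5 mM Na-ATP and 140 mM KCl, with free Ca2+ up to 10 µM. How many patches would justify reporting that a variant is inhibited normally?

Before counting patches, notice that every comparison would be made with one regulator far beyond its responsive range. Proteins that differ at moderate levels of a regulator can converge when it is in excess, and replication cannot recover a difference that the conditions have removed.

Your regulator is free ATP, which adjusts this channel's Ca2+ sensitivity and is half-effective at about 150 µM. You could gather beautifully overlapping curves and report an impaired variant as normal. The evidence comes from one site and the mechanism is uncertain, so for your variants this is a risk to check.

Mg-free 5 mM ATP can completely conceal weakened inhibition, whether IP3 is 1 or 10 µM. Classify at 100 µM ATP instead, keeping 5 mM as a second condition. Peak activity should barely fall, but the curve moves rightward, so add 30, 100 and 300 µM Ca2+, using a suitable chelator and measuring free Ca2+ at both ATP levels. Pilot a few patches per point to locate the wild-type falling limb. Then calculate your sample size from the scatter on that limb at 100 µM ATP, and spend most of your recordings there.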